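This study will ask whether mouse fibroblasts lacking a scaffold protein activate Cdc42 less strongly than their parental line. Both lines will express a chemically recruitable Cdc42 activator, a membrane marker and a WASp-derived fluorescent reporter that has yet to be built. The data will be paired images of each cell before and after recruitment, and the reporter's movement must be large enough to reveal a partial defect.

The reporter will carry one WASp CRIB fused to dimericTomato. We will not seek extra signal from back-to-back domains, because in HeLa cells with a recruitable activator that arrangement is membrane-bound before stimulation. There, the dimer partly prevents this and approximately doubles the single-domain response, making it our starting choice for fibroblasts, where the effect is not established. After excluding shape changes with the marker, we will calculate 100 × (1 − after/before) from background-corrected cytosolic intensities and compare this value between the lines.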